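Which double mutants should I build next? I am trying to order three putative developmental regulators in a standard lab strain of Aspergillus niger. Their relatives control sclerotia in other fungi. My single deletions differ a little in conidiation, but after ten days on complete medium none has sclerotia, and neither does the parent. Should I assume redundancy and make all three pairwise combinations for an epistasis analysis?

You have no evidence of redundancy yet. With a parent at zero, even a complete loss of function is invisible, so first rescore the singles under inducing conditions.

Make malt extract agar with 1% (v/v) Triton X-100, which can bring out sclerotia around every colony. The base matters, because induction fails on complete and minimal media. Spread 25–100 conidia per 9 cm plate, preferably near 25, and incubate at 30°C under consistent lighting. Pour detergent-free counterparts to catch mutants that form sclerotia without induction.

On day 6, inspect colony margins with a stereomicroscope. Divide the sclerotia on well-separated colonies by the number of those colonies. Look again on day 14 for delayed formation, and record colony size, since detergent sensitivity can imitate a developmental defect.

Run the parent on the same medium batch in about three independent experiments, comparing within each. The evidence is qualitative, so let your parent establish the expected counts and scatter. Then prioritise pairs with contrasting phenotypes, describing any resulting order as applying to Triton-induced sclerotium formation.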